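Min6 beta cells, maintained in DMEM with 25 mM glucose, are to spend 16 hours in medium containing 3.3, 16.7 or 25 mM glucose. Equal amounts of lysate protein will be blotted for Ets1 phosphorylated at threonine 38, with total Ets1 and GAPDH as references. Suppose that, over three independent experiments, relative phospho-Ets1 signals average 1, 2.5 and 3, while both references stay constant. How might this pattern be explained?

I start with what the blot measures. With total Ets1 and GAPDH steady, a larger phospho-signal means a larger fraction of Ets1 is phosphorylated. Threonine 38 is a well-established ERK1/2 site, so I want a link between glucose and ERK.

Stepping glucose from low to high is a method built around islet beta cells. It relies on rapid glucose entry, on glucokinase making metabolism sensitive across the millimolar range, and on ATP closing potassium channels to admit calcium. Does Min6 have those properties? At reasonable passage numbers it does, and calcium entry activates ERK in these cells. A steep rise to 16.7 mM followed by a smaller gain fits that system approaching saturation.

Could I be seeing osmotic stress instead? The full range adds about 22 mOsm/kg to medium of roughly 320, or around 7%. Strong osmotic kinase responses usually take something like 100 mOsm/kg or more. Glucose also equilibrates quickly across beta cell membranes, so it exerts little sustained osmotic pull, and the cells have 16 hours to adjust their volume. Above all, 25 mM is what they already live in, so the highest signal comes from cells that had no osmotic step. I don't find that a credible source of a threefold difference.

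That history does affect my wording. Unlike fresh islets, these cells are adapted to high glucose, so the comparison probably shows phosphorylation falling when glucose is withdrawn. I wouldn't describe it as evidence of glucotoxicity.

My reading is that glucose metabolism sustains Ets1 threonine 38 phosphorylation in a dose-dependent, saturating way, most likely through calcium entry and MEK–ERK signalling, perhaps helped by secreted insulin. The blot doesn't identify the kinase, so I would next probe the same lysates for phospho-ERK and check that a MEK inhibitor brings the 25 mM signal down towards the 3.3 mM level.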